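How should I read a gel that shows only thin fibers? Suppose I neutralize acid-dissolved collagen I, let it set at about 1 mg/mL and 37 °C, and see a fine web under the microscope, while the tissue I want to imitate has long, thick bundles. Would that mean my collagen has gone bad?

No, a fine mesh is what that recipe normally makes. Crowding the collagen with 8 kDa polyethylene glycol (PEG) can give tissue-sized bundles. The size matters, since larger PEG gives smaller fibers at equal fractional volume occupancy.

Aim for 100% occupancy, estimated at 200 mg/mL final. Mix neutralized 2.25 mg/mL collagen with an equal volume of 400 mg/mL PEG in PBS, incubate for an hour at 37 °C and wash twice. Keep your collagen, and image cell-free gels at a few PEG concentrations before choosing one for cells.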